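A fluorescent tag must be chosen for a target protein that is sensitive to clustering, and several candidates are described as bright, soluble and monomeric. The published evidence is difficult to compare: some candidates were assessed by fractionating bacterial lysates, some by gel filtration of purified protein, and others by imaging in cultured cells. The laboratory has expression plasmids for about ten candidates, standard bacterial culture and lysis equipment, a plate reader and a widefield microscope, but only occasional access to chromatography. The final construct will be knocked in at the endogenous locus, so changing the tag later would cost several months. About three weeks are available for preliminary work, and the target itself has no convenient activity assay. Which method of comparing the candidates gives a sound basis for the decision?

Compare the candidates side by side in cells using the OSER assay, then test the best on your target. OSER reveals weak self-association by anchoring the tag to the endoplasmic reticulum, where sticky tags produce whorls. Lysate fractionation misses soluble oligomers, and gel filtration dilutes weak dimers apart. Sonication can also make bright aggregates look soluble by dispersing them into the supernatant.

1. In week one, shortlist about five candidates by colour, brightness, published OSER scores and the fraction of fluorescence extracted from E. coli by mild detergent (B-PER, no sonication). Detergent isn't always the better guide, so sonicate duplicates and suspect tags that need sonication when mEGFP doesn't. Clone CytERM fusions and target fusions in parallel, keeping your intended linker and terminus. Include mEGFP as a monomeric control and dTomato as a dimeric one.
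2. In week two, transfect HeLa or U2OS cells and image about 24 hours later on the widefield. Score at least 100 cells per tag, blinded, in each of three transfections, comparing similar expression levels. Keep tags that match mEGFP, typically around 90% or more whorl-free cells.
3. In week three, express the best two or three target fusions from a weak promoter in your intended cell line. Compare localisation and puncta with immunostained endogenous protein, or an HA-tagged version if you lack an antibody.

Choose the brightest tag that leaves the distribution unchanged, checking that it is visible at near-endogenous levels. If cell culture is unavailable, use published OSER scores and favour mEGFP. Save chromatography for a purified fusion if the finalists are tied.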